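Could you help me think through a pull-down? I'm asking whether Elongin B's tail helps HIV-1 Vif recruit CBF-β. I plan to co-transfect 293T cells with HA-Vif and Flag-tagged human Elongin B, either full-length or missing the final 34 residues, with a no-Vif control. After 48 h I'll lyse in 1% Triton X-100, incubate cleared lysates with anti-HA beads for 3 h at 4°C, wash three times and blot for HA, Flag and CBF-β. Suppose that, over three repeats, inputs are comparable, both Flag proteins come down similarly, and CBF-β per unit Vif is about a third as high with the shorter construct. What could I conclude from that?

My first thought is about what the deletion leaves behind. Elongin B has 118 residues, so the short version keeps 1–84, essentially its ubiquitin-like domain. The tail makes some contacts with Elongin C, so I wonder whether removing it simply breaks the dimer, with CBF-β lost as a consequence.

To explain a threefold drop, that disruption would have to be substantial. Yet the main interface, including the strand pairing with Elongin C, lies in the retained domain. More tellingly, Vif's BC box binds Elongin C, and Elongin B comes along chiefly through that partner. A broken dimer should therefore bring down much less short Flag protein. Both versions come down similarly after three hours and three washes, with the no-Vif control to exclude bead binding, so I think dimer failure is unlikely. An Elongin C blot of the same eluates would confirm this easily.

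I also wonder about endogenous Elongin B, which can still supply a tail to some Vif molecules. That would tend to soften the difference, so it doesn't undermine the direction of the result. It does mean I wouldn't read the remaining third as tail-independent binding. Comparable inputs and normalisation to recovered Vif also make simple differences in protein abundance a poor explanation.

I would conclude that the last 34 residues of Elongin B promote or stabilise the association of CBF-β with Vif, while being largely dispensable for Elongin B's own entry into the complex. That supports your hypothesis, with about threefold less CBF-β recovered under these conditions. I wouldn't claim that the tail touches CBF-β directly, or distinguish initial recruitment from retention during washing. The tail could well act by steadying Vif in a conformation that binds CBF-β, and separating those possibilities would take binding measurements with purified components.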